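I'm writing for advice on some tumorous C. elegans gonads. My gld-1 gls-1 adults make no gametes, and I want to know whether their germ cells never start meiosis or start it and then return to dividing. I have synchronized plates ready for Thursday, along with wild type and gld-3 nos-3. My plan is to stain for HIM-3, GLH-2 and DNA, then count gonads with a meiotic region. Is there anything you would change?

Change the meiotic marker to phosphorylated SUN-1 and add REC-8. HIM-3 can be blank in gld-1 gls-1 even when meiosis starts, so both of your explanations could give the same picture. Taking away RNA regulators can cost you the marker while sparing the transition, and good GLH-2 staining would prove only that antibodies got in.

Pick mid-L4 animals on Wednesday and dissect about 24 hours later. Choose a phospho-specific antibody, since total SUN-1 also labels premeiotic nuclei. Read each gonad from the distal end, looking for much weaker nucleoplasmic REC-8 together with DAPI crescents. A zone of phospho-SUN-1 envelopes past that point means entry, even if cells farther along are dividing. Occasional stained nuclei in a tumor may simply be mitotic. Reserve "never started" for gonads resembling your gld-3 nos-3 control, with nucleoplasmic REC-8 everywhere and no crescents or meiotic staining.

Keep one HIM-3 batch for comparison, as its loss has been established for just one pairing of alleles. Report the proportion entering and your markers, without implying that axes form normally.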